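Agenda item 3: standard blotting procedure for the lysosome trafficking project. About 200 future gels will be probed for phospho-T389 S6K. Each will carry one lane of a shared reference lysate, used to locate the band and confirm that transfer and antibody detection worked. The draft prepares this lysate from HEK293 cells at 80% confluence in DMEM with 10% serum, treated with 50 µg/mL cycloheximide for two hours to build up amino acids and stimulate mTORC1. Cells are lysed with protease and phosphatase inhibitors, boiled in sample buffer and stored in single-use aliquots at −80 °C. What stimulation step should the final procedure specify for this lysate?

The reference lane has to provide a clear phospho-T389 band at the correct position on every gel. It is not a physiological comparator or a quantitative calibrator, so the stimulation should be judged by whether it reliably supplies that band.

Cycloheximide might seem an odd choice because it blocks translation. However, stopping amino acid consumption raises intracellular pools and promotes mTORC1 activity, while loss of the short-lived inhibitor REDD1 acts in the same direction. DMEM with 10% serum already supplies nutrients and growth factors, and subconfluent HEK293 cells have appreciable T389 phosphorylation before treatment. S6K is stable enough that two hours without synthesis should not materially deplete it. A strong signal is therefore expected.

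The drug could disturb lysosomal trafficking or autophagy, but these cells contribute no trafficking measurements, and residual drug in a boiled lysate cannot affect neighboring lanes. Heavily phosphorylated S6K migrates slightly more slowly than the unstimulated protein, yet the shift is small and the experimental bands of interest are also phosphorylated. The p85 isoform may appear as well, but it resolves from p70. Starvation followed by insulin or amino acids would improve the fold change over a starved control, which has no value in a single positive lane and would add handling steps.

The remaining concern is whether the signal lasts through about 200 gels. Phosphatase inhibitors protect it during lysis, boiling inactivates the enzymes, and single-use aliquots at −80 °C avoid repeated thawing. At roughly 20 µg per lane, the whole project needs about 4 mg of protein, which a few large dishes can supply. Modest variation in intensity would not compromise either stated purpose.

Keep the stimulation as drafted: 50 µg/mL cycloheximide for two hours on HEK293 cells at 80% confluence in DMEM with 10% serum. It is very likely to provide a dependable reference band throughout the project.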